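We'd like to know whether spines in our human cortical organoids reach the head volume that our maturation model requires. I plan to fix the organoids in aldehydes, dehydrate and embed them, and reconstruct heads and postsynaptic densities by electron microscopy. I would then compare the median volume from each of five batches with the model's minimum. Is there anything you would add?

A direct comparison could label your spines immature when another preparation would pass them. In acute mouse cortical slices, fixed and dehydrated heads are around 20% narrower than high-pressure frozen ones, implying little over half the volume, while postsynaptic density length shows no detectable shift. Labs report differing results, and you would need to check whether organoids behave similarly.

Compare your medians with the minimum at both ×1 and ×1.81 volume, without scaling the densities. If the verdict stands, report raw values.

If it changes, split tissue from several batches between fixation and high-pressure freezing, and measure a few hundred head areas per half, blind. Should the batch ratios of medians shift consistently, choose the area multiplier k that minimizes χ² between distributions, and multiply volumes by (√k)³.

The cause is still unsettled. Chemical processing may shrink heads, or freezing may retain swelling from dissection that fixation undoes. Your comparison won't separate these, and the steps are the same under either. Call neither size native, and give the verdict for both raw and rescaled volumes.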